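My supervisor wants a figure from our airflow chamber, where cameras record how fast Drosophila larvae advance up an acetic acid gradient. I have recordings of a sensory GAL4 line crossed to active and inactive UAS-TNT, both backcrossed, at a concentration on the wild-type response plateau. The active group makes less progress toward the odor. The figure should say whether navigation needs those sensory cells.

A quick figure would credit the whole deficit to those cells, when the active stock may impair attraction without GAL4, despite backcrossing and a plateau dose. Inactive TNT would never reveal that. Support for this comes from just one odorant and assay, so I need to look in our chamber. I will add both TNT lines crossed to the background strain, settle on the lowest concentration where all three controls navigate normally, and record the four genotypes together. I will write "required" only if silenced larvae do significantly worse than both the inactive driver cross and driverless active larvae.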